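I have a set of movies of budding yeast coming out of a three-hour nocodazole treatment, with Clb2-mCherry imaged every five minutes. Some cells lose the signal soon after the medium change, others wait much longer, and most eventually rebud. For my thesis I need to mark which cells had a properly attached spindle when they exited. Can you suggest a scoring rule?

The natural first move is to choose a waiting time and accept any cell that degrades Clb2 after it and then divides. Unfortunately, slipping cells can pass both tests. They tend to go earlier, but the timings overlap, and after washout they can outnumber cells that satisfy the checkpoint. Your present movies show APC/C activation and leave attachment unknown.

Repeat the imaging with Mad2-GFP added, beginning in G1 and collecting about eleven slices 0.3 µm apart. Find the start of sustained decline in each smoothed, background-corrected Clb2 trace, averaged over mother and bud. Report separately the arrested cells and those losing under half their signal in 90 minutes.

Then ask whether Mad2 was still localized at that starting frame. Deconvolve, maximum-project, apply a Laplacian-of-Gaussian filter, and read the cell's maximum. Anything over 1.1 times the top G1 reading is slippage, and anything under is satisfaction. Vary that limit a little to check stability. Since Mad2 only stands in for attachment, back up the result by watching a marked chromosome segregate.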